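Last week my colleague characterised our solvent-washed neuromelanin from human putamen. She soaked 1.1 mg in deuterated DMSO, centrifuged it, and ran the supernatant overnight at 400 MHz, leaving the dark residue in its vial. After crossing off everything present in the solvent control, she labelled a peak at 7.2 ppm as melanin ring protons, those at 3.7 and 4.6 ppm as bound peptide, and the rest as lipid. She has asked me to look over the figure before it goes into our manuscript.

The melanin and bound-peptide labels should come off. Her control accounts for the solvent but misses compounds riding on the pigment. Because around 95% of the pigment stays solid, these passengers can look like major constituents. The 7.2 ppm peak characteristically vanishes after two or three extractions, and signals at 3.7, 4.6 and 5.5 ppm, probably associated protein, also leave.

Fortunately, she still has the residue. She should extract it another two or three times, using 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring per round. There is no need to sonicate, and what sonication does to the pigment is untested. After each centrifugation, she should retain the pellet and measure only clear supernatant. All spectra need matching conditions: WATERGATE, 1.5 Hz line broadening and roughly 8,000 scans, chosen to give adequate signal at 5.1 ppm. An overlay will show what persists, which should include dolichol at 1.6, 2.0 and 5.1 ppm.

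Before relabelling, she also needs water-suppressed DOSY. Reasonable opening settings are a 200 ms diffusion delay and 2 ms gradients at 32 strengths. Faster diffusion than at 5.1 ppm makes a peak doubtful, and trace impurities may turn up at 6.5, 8.2 and 8.5 ppm. COSY and HSQC should then connect the 5.1 ppm proton to 2.0 ppm protons and a carbon around 125 ppm. Signals at 0.85 and 1.2 ppm lack such connections and represent separate saturated chains.

She can estimate spherical size from r = kT/(6πηD) and M = (4/3)πr³ρN, where D is the diffusion coefficient, T is absolute temperature, and k and N are the Boltzmann and Avogadro constants. Viscosity η is 2.2 mPa·s at 25 °C, and density ρ is assumed to be 1 g/cm³.

The caption should describe mainly lipids, without claiming melanin content or proven covalent bonds. The solubility estimate rests on one brain region, so I would also examine her residue by high-resolution magic-angle spinning NMR if enough remains.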